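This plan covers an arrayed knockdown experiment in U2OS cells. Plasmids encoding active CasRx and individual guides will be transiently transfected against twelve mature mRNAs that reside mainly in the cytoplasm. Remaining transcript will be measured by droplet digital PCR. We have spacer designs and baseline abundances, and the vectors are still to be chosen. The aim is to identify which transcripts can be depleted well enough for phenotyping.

Most people would pair U6 guides with export-tagged CasRx. However, those guides stay largely nuclear, so accessible transcripts could appear resistant.

We will instead use untagged CasRx with capped, exported guides. Each cassette will contain the human U1 promoter, a +1 adenosine, the direct repeat, a 23-nucleotide spacer, the native downstream region and the 3′ box. Stem-loop 4 and the re-import-triggering Sm site will be omitted.

Because the evidence is mainly from reporters, we will first compare identical spacers under U1 and U6, calculating knockdown against each promoter's own non-targeting control.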